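A test validated on a strong response can make a weaker one look absent. Directly labelled antibodies find tumour cells rich in the protein cytokeratin, yet miss most that carry little. In Chlamydia, tryptophan-free medium induces starvation genes without the drop in downstream transcript that one gene shows under harsher starvation, probably because that response needs a deeper shortage. In both, the control passes an easier test than the sample faces. Consider this booking request.

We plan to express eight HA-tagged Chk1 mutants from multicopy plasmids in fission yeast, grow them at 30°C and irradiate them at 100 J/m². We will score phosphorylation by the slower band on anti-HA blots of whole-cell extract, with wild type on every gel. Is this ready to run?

Not until its negatives have more behind them than one responsive control. Wild type, like the bright tumour cell or the starvation gene, vouches only for itself. Multicopy expression reduces the fraction of Chk1 that shifts, and a mutation can push it below detection, so you could call a phosphorylated mutant unphosphorylated. Chlamydia needs harsher treatment, but you need better detection.

Accept clear induced shifts. For every other mutant, please immunoprecipitate from about 10 mg of extract and blot for both phospho-S345 and HA. Include untreated cultures, wild type, nonphosphorylatable S345A and empty vector. Report "no detectable S345 phosphorylation" only if the phospho-specific band is absent, recovery matches wild type, wild type responds and the negative controls are blank.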